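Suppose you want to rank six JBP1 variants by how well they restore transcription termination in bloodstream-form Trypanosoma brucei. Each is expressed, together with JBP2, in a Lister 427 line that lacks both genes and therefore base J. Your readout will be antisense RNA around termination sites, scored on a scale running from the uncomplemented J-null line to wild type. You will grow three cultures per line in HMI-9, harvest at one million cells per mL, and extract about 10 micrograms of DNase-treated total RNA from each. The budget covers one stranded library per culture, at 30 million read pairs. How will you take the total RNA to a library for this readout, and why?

The signal is RNA made when polymerase II runs past the end of a polycistronic unit, scored between the J-null line and wild type. These cells still have H3.V, which also supports termination, so I expect a modest gap between those anchors. Fitting six variants into it requires plenty of informative reads and consistent handling across 24 libraries.

The main question is whether poly(A) selection would discard the signal. In many organisms, readthrough RNA lacks a tail. In trypanosomes, however, polyadenylation is coupled to trans-splicing and is independent of termination. Splicing needs little more than a pyrimidine tract and a nearby acceptor, which should occur by chance on the antisense strand. I therefore expect a useful share of the readthrough to be processed, and that capped, tailed share should outlast the rest.

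Ribosomal depletion would retain unprocessed molecules too, but I need a proportional measure of the defect more than a complete inventory. Nascent RNA near normal termination sites could also raise the wild-type baseline. Moreover, trypanosome rRNA is divergent and its large subunit is fragmented, so depletion needs tailored probes, and uneven carryover would cost depth.

Oligo(dT) capture favours the tailed ends of damaged RNA, but I am comparing identical windows in samples prepared together, so that should largely cancel. Residual DNA would mimic antisense signal, but DNase treatment followed by selection makes it unlikely to matter. Ten micrograms is ample input, and the matched harvest density limits differences in growth state. Small RNA sequencing would add a dependence on dicing that does nothing for this ranking.

I will poly(A)-select about one microgram per culture, fragment it, and make random-primed, dUTP-stranded libraries in one batch, with actinomycin D during first-strand synthesis to suppress spurious antisense. My one check will be that the null and wild-type triplicates separate clearly in pooled windows beyond annotated termination sites, fixed before I look at the variants. I am fairly confident that this will distinguish strong, partial and failed rescue, although variants with similar activity may remain tied.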